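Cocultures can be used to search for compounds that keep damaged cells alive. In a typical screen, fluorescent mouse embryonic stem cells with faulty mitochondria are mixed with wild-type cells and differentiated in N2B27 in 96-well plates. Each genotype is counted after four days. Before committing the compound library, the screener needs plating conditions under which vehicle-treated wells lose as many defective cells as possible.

Plate sparsely, at about 20,000 total cells/cm², and renew medium containing 0.2 mM proline daily. Packed wells promise more contact, but they probably run out of proline. Killing requires this amino acid because it represses the stress response that sustains defective cells. A crowded screen may therefore leave little death to prevent.

Laboratories report mixed results, so first test half and double that density. Score elimination as 1 − (mutant fold expansion in coculture / mutant fold expansion alone), matching total density. Adopt the highest-scoring condition whose monocultures stay healthy.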